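In fMRI of young adults learning to choose between two options for monetary gains and losses, with confidence rated on every trial, those ratings predict ventromedial prefrontal cortex (VMPFC) activity during option viewing better than the chosen option's value does. That value, Qc, is estimated by fitting a learning model to choices. The usual regression omits confidence, finds a Qc effect and concludes that VMPFC encodes value. Yet with confidence included, Qc has no clear average effect, even in regions selected for value signals. Only small anterior and ventral patches retain one.

Qc and confidence rise together, so one possible explanation is that VMPFC tracks confidence. Alternatively, it tracks subjective value, which ratings might capture better than fitted Qc does. It could also carry both.

Before attributing the activity to value, put Qc and confidence in one regression. This shows which predicts better, but cannot settle what VMPFC computes.

A workable recipe is to show the options for 1.5–3.5 seconds, hide them for 0.5–3 seconds, then reveal the button mapping. Between choice and feedback, ask for the probability that the better option was chosen, from 50% to 100% in 5% steps, with a random cursor start. Reward honest ratings on one random trial per run by drawing r between 50% and 100%. If the rating is at least r, pay 5 game euros (€0.30 each) for a correct choice. Otherwise, pay them with probability r.

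Let both variables modulate one option-viewing regressor, with serial orthogonalisation off. Z-score them within participant and run so that coefficients are comparable. Standardise across conditions, which preserves people's higher confidence for gains and gives larger VMPFC confidence coefficients.

The cheapest check uses an existing rated dataset or a pilot. Inspect collinearity, then fit Qc with and without confidence in one independent VMPFC mask, keeping other regressors fixed. Test the joint model's coefficients against zero, and against each other with a paired t-test.

- If Qc stays significant, report a value signal beyond rated confidence.
- If it doesn't and confidence is stronger, report that ratings explain the activity better, without ruling out value.
- Otherwise, collect more data or redesign the task to separate them.

Confidence's advantage spans much of medial prefrontal cortex, but is not evident in the dorsomedial, inferior frontal and insular regions whose activity falls with confidence. It isn't established for reward-only or reversal tasks, so run the check there. Rating may itself change the signal, so for unrated tasks, state that value and confidence remain unseparated.

Skip ratings if you only model choices, or use Qc to locate or predict activity. To claim that VMPFC represents value beyond confidence, collect them and run the check.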